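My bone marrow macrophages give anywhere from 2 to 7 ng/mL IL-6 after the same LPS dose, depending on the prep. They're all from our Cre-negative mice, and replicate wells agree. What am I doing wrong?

Possibly very little. A two- to threefold spread in absolute IL-6 between independent macrophage preps is common, and your agreeing replicates suggest the pipetting is fine. You can usually narrow it, though.

The likeliest cause is a difference in cell number or maturity at stimulation. Use recombinant M-CSF at about 20 ng/mL, or a single batch of L929 medium, and keep the starting density and feeding schedule fixed. Harvest on day 7, count viable cells, replate at about 50,000 per well in a 96-well plate, and rest them overnight. Check that over 90% are positive for F4/80 and CD11b, and normalize IL-6 to cell protein or DNA.

Next come the reagents. Stick to one serum lot, vortex single-use LPS aliquots well because LPS aggregates, and collect at a fixed time. A dose on the steep part of the curve magnifies small differences, so try 100 ng/mL if you're well below that. Your samples also need diluting into the ELISA's range.

Then consider the mice. Match age and sex, and see whether high responses follow particular litters or lines. Cre-negative animals from different floxed lines can differ in background, including B6J versus B6N or residual 129. If the response tracks with family, a strain SNP panel is worthwhile.

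The quickest check is to rerun saved supernatants on one ELISA plate. If the spread disappears, it was the assay. If it remains, differentiate marrow from three or four mice side by side, with two independent cultures each. Consistent differences between mice point to the animals, while agreement across them points to variation between prep days.

If some spread persists, design around it. Process each knockout alongside a Cre-negative littermate of the same sex, count each mouse as one replicate, and analyze log IL-6 with prep day as a block. Freezing aliquots of one large marrow pool gives you a reference to include in every run.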